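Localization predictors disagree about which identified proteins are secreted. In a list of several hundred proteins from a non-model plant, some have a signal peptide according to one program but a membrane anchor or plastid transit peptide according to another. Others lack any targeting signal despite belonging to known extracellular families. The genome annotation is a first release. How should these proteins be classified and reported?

Classify them in confidence tiers using fixed rules, and keep the conflicts visible. I would run SignalP 6, TargetP 2, DeepTMHMM and a GPI predictor such as NetGPI.

Call proteins predicted secreted when two programs support a signal peptide and there is no downstream transmembrane helix or ER retention signal. A lone helix overlapping the signal peptide is usually that same peptide miscalled. Put GPI-anchored proteins and membrane proteins with extracellular domains in a cell surface class. For plastid conflicts, favor TargetP, which compares the alternatives directly, and check characterized orthologs. Label the remainder intracellular or unresolved.

For extracellular family members without a signal, suspect the gene model first, since first annotations often have wrong or missing N termini. Align them with orthologs, inspect upstream sequence and RNA-seq evidence, and rerun corrected models. Those supported only by homology belong in a probable extracellular tier, bearing in mind that many such families have vacuolar members. A missing signal alone does not establish unconventional secretion.

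Provide a supplementary table with each accession, peptide evidence, predictor scores and versions, closest ortholog, final class and reason for any manual override. Report counts per tier, and check that your conclusions hold using only the strictest. Any ambiguous protein central to the paper deserves a fluorescent fusion or immunolocalization.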